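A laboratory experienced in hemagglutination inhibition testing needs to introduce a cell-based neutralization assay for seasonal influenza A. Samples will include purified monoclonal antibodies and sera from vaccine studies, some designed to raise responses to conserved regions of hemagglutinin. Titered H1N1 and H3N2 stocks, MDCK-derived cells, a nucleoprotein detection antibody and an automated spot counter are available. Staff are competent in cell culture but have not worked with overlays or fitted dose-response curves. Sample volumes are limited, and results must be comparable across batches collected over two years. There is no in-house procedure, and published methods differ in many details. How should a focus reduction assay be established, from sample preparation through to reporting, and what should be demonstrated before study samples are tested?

Adopt one 96-well procedure based on the WHO collaborating centre focus reduction method, using SIAT1 cells if available, particularly for H3N2. Bank enough cells, sequenced virus aliquots and reference serum for both years.

Treat sera with receptor-destroying enzyme, then heat at 56°C for 30 minutes. Prepare duplicate twofold dilutions from 1:20, counting the treatment dilution; allow about 40 µl of serum per virus, including the overlay. Dilute untreated monoclonals threefold from 50 µg/ml.

Preincubate for an hour with virus giving 100 to 200 foci per well, then adsorb for an hour. Replace the inoculum with 100 µl of 0.6 to 1.2% Avicel containing about 1 µg/ml TPCK-trypsin and sample at the same final concentration. Stem antibodies can act largely by limiting spread, so removing or diluting them here can understate potency. Fix at 18 to 24 hours, permeabilize, stain for nucleoprotein and count with locked settings, including a minimum focus size of about five cells so that blocked spread registers.

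Include virus-only, uninfected and reference wells on every plate. Fit four-parameter curves and report the 50% titer or concentration, both directly and relative to the reference, without extrapolating beyond tested dilutions. State the antibody timing and focus definition.

Before study testing, demonstrate counts proportional to virus input, agreement with manual counting, dilutional linearity, a quantification limit and precision within about twofold across days and operators. Confirm that negative serum is inactive and a stem antibody spiked into it is recovered, since hemagglutination inhibition cannot verify this. Set plate acceptance limits from these runs, and test each participant's time points together.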